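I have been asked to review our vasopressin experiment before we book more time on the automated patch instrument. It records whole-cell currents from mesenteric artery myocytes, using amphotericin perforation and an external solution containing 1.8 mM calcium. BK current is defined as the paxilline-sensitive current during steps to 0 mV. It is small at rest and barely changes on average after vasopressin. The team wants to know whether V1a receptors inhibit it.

Amphotericin pores pass small monovalent ions but exclude calcium and EGTA, so our internal solution does not control cytosolic calcium. Just as in a cell-attached recording, vasopressin can release calcium and boost BK current while also inhibiting it. Our flat average could hide both effects.

Rupturing the membrane and chelating heavily would shrink the current and might silence calcium-dependent signaling. I would rather fix calcium at a high level.

I will keep the external calcium and program four periods: baseline, 1 µM ionomycin until the current stabilizes, vasopressin plus ionomycin, and finally paxilline on top. After subtracting the paxilline-resistant current, I will calculate inhibition as one minus the ratio of the vasopressin-period current to the ionomycin plateau current. That plateau gives me a substantial signal to suppress.

Parallel wells will get vehicle to track rundown, or a V1a antagonist to test specificity. I am extrapolating from sparse single-channel evidence, so I will image sister cells to check that vasopressin cannot raise calcium further. My conclusion will apply only to calcium-loaded cells.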